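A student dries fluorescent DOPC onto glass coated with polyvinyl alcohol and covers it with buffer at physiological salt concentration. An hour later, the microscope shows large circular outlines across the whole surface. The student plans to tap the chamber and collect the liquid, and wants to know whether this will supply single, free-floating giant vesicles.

**What are the outlines likely to be, and what will tapping release?**

They are probably crowded hemispheres still joined to the film, which the student can check by focusing at the surface and a few micrometers above it. Tapping sheds these as dense clusters. It frees single vesicles in low-salt buffer, where they grow as separate, closed spheres.

**How should the student proceed?**

The student should begin again with a sparse, uniform deposit near 1.3 µg/cm², so that vesicles grow apart. After vacuum drying and swelling in 1 ml, they are detached by gently pipetting 200 µl back and forth just above the film, with no tapping. Sonication is unsuitable because even seconds of it leave smaller vesicles with tubules and debris.

**How is success judged?**

It is judged after transfer with a cut tip into a chamber coated with beta-casein. Vesicles should be solitary, clean and roughly 10–100 µm wide. The suggested load has only qualitative support, and groups of touching rings mean that it should be reduced and knocks avoided.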